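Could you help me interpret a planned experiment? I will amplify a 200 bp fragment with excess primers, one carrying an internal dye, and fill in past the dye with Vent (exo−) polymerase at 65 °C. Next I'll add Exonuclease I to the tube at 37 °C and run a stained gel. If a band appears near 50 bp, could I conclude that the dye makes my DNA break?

Your gel would describe the tube after a second incubation, with the synthesis ingredients still inside. Whatever remains active during such an interval can alter the sample, and its work gets blamed on an earlier event. Worms warmed in detergent and protease to release RNA are a similar case: the RNA fragments, probably because nucleases act before they are disabled.

In your tube, the polymerase could be building short DNA from spare primers. You might then abandon a good dye over breakage that never happened, so that band alone would not justify your conclusion.

With the lesion-bypass polymerase Dpo4, cooling to 37 °C allows weak primer pairings, which it extends into dimers. These resist Exonuclease I, so digestion cannot be trusted to win. I only suspect this of Vent. Sample immediately after fill-in, then split the remainder. Digest half directly, and column-purify the other half to remove polymerase and dNTPs before digesting in 1X ThermoPol buffer. A band confined to the directly digested half would point to dimers. Keep the extra purification unless a sensitive denaturing gel shows that PCR has exhausted the primers.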